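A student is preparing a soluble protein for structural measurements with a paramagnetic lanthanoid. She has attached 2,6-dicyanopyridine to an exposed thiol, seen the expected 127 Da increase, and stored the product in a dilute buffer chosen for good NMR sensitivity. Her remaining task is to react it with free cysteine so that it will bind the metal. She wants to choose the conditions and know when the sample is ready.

**1. Which step decides whether she succeeds?**

She must supply 300 mM NaCl and 0.5 M cysteine together. The mixture also contains 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, is adjusted to pH 7.5, and stands for 30 minutes at 25 °C.

**2. Why not leave it overnight with 10 mM cysteine in the storage buffer?**

That borrows conditions from much faster cyanopyridine reactions. Here, neither nitrile is likely to react without salt, and adding salt alone typically converts just one. The finished site needs both. Charge screening is an unproven explanation, and salt may matter more or less for her protein. She can find out by following the mass over time at several salt and cysteine levels.

**3. When can she add metal?**

She should first see a total gain of 335 Da over unmodified protein, because 231 Da means one nitrile remains. She can then switch to low-salt buffer, include the tag's 6850 M⁻¹ cm⁻¹ when quantifying at 280 nm, and add approximately 0.6 ions per tag.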